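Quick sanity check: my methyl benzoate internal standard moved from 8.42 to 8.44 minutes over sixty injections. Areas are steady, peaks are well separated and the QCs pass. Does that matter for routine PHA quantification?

No, that doesn't matter. A shift of 0.02 minutes is just over a second, or about 0.2%, which is ordinary over sixty injections. With steady areas, good separation and passing QCs, you can report the batch and carry on.

Small shifts like this usually come from slight changes in carrier flow as the septum wears, or from a little residue collecting at the front of the column. Quantification depends on the ratio of each monomer's area to that of methyl benzoate, so it is unaffected as long as the software picks the right peaks. A retention window of about 0.1 minutes either side is usually comfortable, provided it excludes neighbouring peaks. If your software allows it, set methyl benzoate as the retention reference so that the monomer windows follow it automatically.

For future runs, these are the changes that would be worth acting on:

1. If retention moves steadily later, approaching 0.1 minutes within a batch, or jumps between injections, replace the septum and check the inlet for leaks. A leak often makes the areas erratic too.

2. If the hydroxyester peaks start tailing or losing area relative to methyl benzoate, change the liner, then trim 10 to 20 cm from the inlet end of the column if needed. Their free hydroxyl groups make them more sensitive to a dirty inlet than your internal standard is.

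3. If QCs drift towards their limits while peak shapes stay good, prepare fresh standards and check the vial caps, since chloroform evaporates readily from pierced vials.

There's no need to recalibrate or rerun anything for this shift. Just note the retention time in your log as a baseline, and expect the peaks to come slightly earlier after your next column trim.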